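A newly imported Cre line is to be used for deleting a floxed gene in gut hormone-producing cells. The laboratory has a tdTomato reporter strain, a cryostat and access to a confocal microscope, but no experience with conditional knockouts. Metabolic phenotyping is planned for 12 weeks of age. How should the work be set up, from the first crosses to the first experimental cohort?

Validate the driver with tdTomato while breeding the knockout, allowing about nine months after quarantine.

1. Cross Cre carriers separately to reporter and floxed mice.
2. Fix gut from three 12-week-old reporter mice in 4% PFA for two hours, cryoprotect and cut 10 µm sections. Score overlap with hormone staining in epithelium and lamina propria separately, and check pancreas and brain. BAC proglucagon-Cre can also label mesenchyme, so stain any red villus core cells for vimentin and α-smooth muscle actin.
3. Cross Cre-positive flox/+ mice to flox/flox, then Cre-positive flox/flox to Cre-negative flox/flox. Genotype for the deleted allele too, to catch germline recombination.
4. Confirm deletion by co-staining or in sorted cells, since whole gut masks loss from rare cells. If labelled mesenchyme also expresses your gene, plan to confirm phenotypes with an epithelium-restricted driver.
5. Start six to eight matings together, aiming for roughly 10 to 12 mice per genotype and sex. Use Cre-negative littermates as controls, and test Cre-only mice too. Weigh weekly, and acclimatise to handling from ten weeks.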